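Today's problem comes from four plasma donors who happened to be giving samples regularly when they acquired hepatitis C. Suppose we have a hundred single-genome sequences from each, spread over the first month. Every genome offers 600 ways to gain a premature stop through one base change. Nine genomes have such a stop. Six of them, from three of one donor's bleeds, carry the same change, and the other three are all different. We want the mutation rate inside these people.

You may be tempted to say that stops kill the virus, so all nine must be fresh mutations. But consider those six. Among a hundred genomes, ordinary polymerase errors produce even one matching pair of stops less than once in a hundred tries. It is far likelier that one mutation was handed down. We think intact neighbours in the cell lend the missing proteins, although that is inferred rather than shown. You can check the ancestry yourself by looking for other mutations the six share.

Before merging them, screen for host editing, because APOBEC3 enzymes can strike the same tryptophan codon independently. Such sites get their own rate, and their repeats are merged only when descent is supported.

Suppose that screen is clean. Pool each donor's bleeds and count each distinct stop once, which gives four events. Keep all 400 genomes in the denominator, giving 240,000 opportunities. Multiply the ratio by three, for the three possible changes per base, and you get 5 × 10⁻⁵ per nucleotide per cycle. Using nine would more than double that. Report that version as a sensitivity check, and give an exact Poisson interval, which will be wide.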